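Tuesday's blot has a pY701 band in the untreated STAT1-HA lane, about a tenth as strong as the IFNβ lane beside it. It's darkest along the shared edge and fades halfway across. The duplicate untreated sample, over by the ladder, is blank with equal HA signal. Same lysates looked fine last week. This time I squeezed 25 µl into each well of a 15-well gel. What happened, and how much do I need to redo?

That's almost certainly spillover from the IFNβ lane during loading. A band that is darkest at the shared edge and fades halfway across came in from the side, whereas real basal phosphorylation would span the lane. The blank duplicate with equal HA and last week's clean result both say your lysates are fine. Many 15-well mini gels hold only about 15 µl at 1.0 mm thickness, or 25 µl at 1.5 mm, so you were probably at or over the limit.

Less likely, the divider between those wells tore or lifted from the plate when the comb came out, letting sample seep through. That looks much the same, and the same rerun fixes it.

You need to redo one gel at most, with no new cells or stimulation. If Tuesday's blot was just a check for yourself, note the spillover, rely on the clean duplicate and move on. For a figure or quantification, rerun the existing lysates, because the stray signal inflates your baseline and shrinks the fold induction.

Load 10 to 12 µl per well, or use a 10-well gel rated for the full 25 µl. Check the dividers, flush the wells, load slowly with gel-loading tips and start the run promptly. Put a lane of 1x sample buffer between untreated and treated samples. IFNβ-induced pY701 is usually strong enough that half the load will do, but if you have lysate not yet in sample buffer, a 4x or 6x stock saves volume over 2x.

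In the unlikely event that the band returns across the full width of an isolated untreated lane, suspect carryover into that sample tube and prepare a fresh one from the original lysate. I'd only repeat the stimulation if that also shows the band. While the lysates are thawed, split them into single-use aliquots, since repeated thawing can cost you phospho signal.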